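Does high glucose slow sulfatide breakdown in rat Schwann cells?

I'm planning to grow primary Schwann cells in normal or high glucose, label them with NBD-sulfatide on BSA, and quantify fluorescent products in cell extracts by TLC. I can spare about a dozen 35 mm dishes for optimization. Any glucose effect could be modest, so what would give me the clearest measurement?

Best answer: Spend those dishes comparing carriers, and analyze the medium as well as the cells. Human fibroblasts give much stronger product signals in their chase medium, so your plan risks discarding the best sample.

In mouse astrocytoma cells lacking arylsulfatase A, FuGENE HD yields three- to fourfold more cell-associated label than BSA. It might form positive complexes that attach to membranes, or it might disperse the lipid through hydrophobic interactions, and neither account has the edge. A gain in Schwann cells is plausible enough to justify a pilot.

Take up 5 nmol NBD-sulfatide in 1.5 µL methanol, blend with 1.5 µL FuGENE HD, and add to one dish's medium. Run BSA dishes alongside. After 6 hours at 37 °C, wash and chase for 18 hours, then concentrate the medium on C18 for TLC. Include enzyme-positive and deficient controls, and score galactosylceramide and viability.

Use FuGENE HD for the glucose experiment if it increases enzyme-dependent product and leaves the cells healthy. Otherwise, stay with BSA.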